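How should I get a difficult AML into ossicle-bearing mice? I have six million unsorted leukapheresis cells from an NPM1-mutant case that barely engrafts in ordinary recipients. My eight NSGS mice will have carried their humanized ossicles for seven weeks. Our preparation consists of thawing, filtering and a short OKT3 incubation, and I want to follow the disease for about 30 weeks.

Best answer: Your only defence against contaminating cells is one that probably needs the recipient to finish the job. Coating a cell doesn't necessarily kill it, and coated cells may be removed less efficiently from a sheltered site than from blood, although that explanation hasn't been tested.

Here the contaminants are patient T cells, and the shelter would be the ossicle. Injecting there looks economical, but T cells can then expand despite OKT3, and a feeble leukemia may not hold them back. Graft-versus-host disease could end the experiment before you see a graft.

So inject intravenously. You give up little, because circulating AML settles in established ossicles about as well as locally injected AML, with no irradiation needed. Incubate your cells with 6 µg OKT3 in total for 15–30 minutes, leave them unwashed, and give about 0.7 million per mouse. Not every lab sees the route effect, so verify T-cell control yourself. Weigh the mice regularly, and score human CD3-positive and CD33-positive cells separately in monthly bleeds.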